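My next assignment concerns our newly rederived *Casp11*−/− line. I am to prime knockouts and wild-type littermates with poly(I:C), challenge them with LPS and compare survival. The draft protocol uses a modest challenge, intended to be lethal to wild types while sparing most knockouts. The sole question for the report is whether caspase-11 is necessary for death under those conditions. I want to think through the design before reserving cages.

Is there any reason to push the dose up? There would be if I were using survival to argue that a compound inhibits caspase-11. Primed mice need TLR4 to die at less than about 25 mg/kg LPS, so a drug that blocks TLR4 can look like a caspase-11 inhibitor. That sort of claim calls for a challenge that also kills *Tlr4*−/− mice.

Here, though, I am comparing genotypes and asking only about necessity. I already know what the knockouts lack. If they live while their littermates die, caspase-11 is required, and an additional requirement for TLR4 takes nothing away from that. A harsher challenge would just shrink the difference and cost more animals.

First, I will confirm genotypes and match the littermates for age and sex. I will calculate group sizes for the large difference expected and code the animals so that whoever scores them is blind to genotype.

Second, I will weigh each mouse and give 10 mg/kg low-molecular-weight poly(I:C) intraperitoneally. Seven hours later, everyone receives the modest LPS challenge in the draft, from a single preparation, with the genotypes interleaved so that timing cannot favor either.

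Third, I will score the animals frequently against our approved humane endpoints and record when each is reached. Observation will run beyond 48 hours, until survivors have clearly recovered, so that I do not count a slow death as survival.

Finally, I will plot Kaplan–Meier curves, compare them with a log-rank test and give the surviving fraction for each genotype. If the wild types succumb and most knockouts recover, I will write that caspase-11 is necessary for death under this challenge.

The draft suits its question, so I am keeping the modest dose and reserving the cages.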